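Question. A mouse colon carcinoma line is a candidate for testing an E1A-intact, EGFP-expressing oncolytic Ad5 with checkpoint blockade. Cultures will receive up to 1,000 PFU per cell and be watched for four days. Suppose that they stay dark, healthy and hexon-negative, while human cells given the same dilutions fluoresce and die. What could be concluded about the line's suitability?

Model answer. A dead stock is excluded by the human cells' response. More troubling is that every measurement requires something further to happen after entry. Such tests give false negatives whenever the first event occurs without its sequel. In fission yeast, for example, a nuclease cutting near a dispensable chromosome end looks inactive in a killing assay, because the cells acquire a new end and live.

Here entry is the cut, and fluorescence, capsid protein and death are the sequels. Calling the line uninfectable could therefore waste a responsive model. We can conclude only that it is unpromising for studying lysis or spread.

Mouse tumour cells with this profile can express E1A, increase surface MHC I and CD80, and form tumours that respond to treatment. Whether these do needs testing. Blot for E1A at 24 and 48 hours against an immediately washed control. Keep the line if new E1A appears, and reject it only if none is detectable at the top dose while the human cells are positive.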